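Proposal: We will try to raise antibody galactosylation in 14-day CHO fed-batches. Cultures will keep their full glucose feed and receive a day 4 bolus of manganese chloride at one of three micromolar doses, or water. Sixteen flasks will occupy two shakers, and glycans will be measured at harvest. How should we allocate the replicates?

Review: Replication helps only if the dosing can reveal an effect, and this is a small addition on top of a large feed. That arrangement can hide the activity of sugar precursors, which sometimes work only after replacing part of the glucose, although reports conflict and each line needs checking. The suggested explanation requires the additive to be a sugar outnumbered by another sugar. Manganese is a cofactor of galactosyltransferase, acts at trace levels, and does not compete with glucose as a substrate.

Keep the boluses and the full feed. Run four flasks per condition, two on each shaker in random positions, and compare each dose with the water controls, treating shaker as a block.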